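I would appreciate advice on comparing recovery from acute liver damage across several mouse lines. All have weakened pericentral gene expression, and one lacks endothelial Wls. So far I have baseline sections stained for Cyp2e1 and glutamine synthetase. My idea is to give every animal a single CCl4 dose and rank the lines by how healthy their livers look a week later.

First establish how much damage each line sustains, using day 2 ALT/AST and necrosis against identically dosed controls. Weak pericentral markers can accompany unchanged, reduced or undetectable injury. Endothelial Wls mutants can escape damage while still expressing Cyp2e1, so they could top your ranking without repairing anything. Few mice support that expectation, so check yours in a pilot that also samples blood earlier.

To test recovery, use inducible lines, administering CCl4 before starting tamoxifen. Include matched Cre-only controls and groups without CCl4, and compare healing only where initial injury proves similar.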